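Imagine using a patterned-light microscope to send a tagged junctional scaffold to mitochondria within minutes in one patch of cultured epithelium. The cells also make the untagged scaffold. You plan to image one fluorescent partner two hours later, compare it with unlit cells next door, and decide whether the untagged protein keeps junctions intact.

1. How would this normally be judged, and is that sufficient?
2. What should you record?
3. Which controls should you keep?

1. Matching the neighbors usually counts as rescue, but both could change, or recover before imaging. In fly wings, sequestering Dishevelled displaces Prickle despite untagged protein, including in distal untargeted cells. Following cleavage, Prickle returns within an hour.

2. Image several partners before illumination, immediately after removal and an hour later, inside the patch and outward on every side. Include dark, light-only and trap-without-target cultures.

3. Keep those that stay unchanged. If partners move inside, abandon the rescue claim. If neighbors respond, use a separate dish.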